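Seeing dim T cells after labelling their new mitochondrial protein, you might decide that they make little of it. But during the warm dye washout, cells keep sending that protein to lysosomes, where its signal disappears. Fast disposal masquerades as poor manufacture.

Bacteria inside host cells can fool you in reverse. Their labelled walls stay bright and seem inert, because retained probe replaces the label being removed. Both measurements show a balance, from which neither income nor spending can be read.

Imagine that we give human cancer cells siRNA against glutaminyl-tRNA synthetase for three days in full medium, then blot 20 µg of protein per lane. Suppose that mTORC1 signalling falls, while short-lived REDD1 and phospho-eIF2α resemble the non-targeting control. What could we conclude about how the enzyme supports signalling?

Those unchanged bands are balances too, and a balance can hold while its flows change. REDD1 abundance takes the place of fluorescence, with translation adding and degradation subtracting. Whether altered degradation is responsible here is unknown, but both markers can stay normal with about 70% of synthesis gone. Declaring the signalling effect independent of translation would be premature.

Measure synthesis for every target you deplete, by counting acid-precipitable label after two hours of [³⁵S]methionine/cysteine on day three. If it is down, match the deficit with three days of titrated cycloheximide, and confirm with lactimidomycin. If the inhibitors also lower mTORC1 signalling, reduced translation could explain the phenotype. If they don't, general inhibition is an unlikely explanation.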